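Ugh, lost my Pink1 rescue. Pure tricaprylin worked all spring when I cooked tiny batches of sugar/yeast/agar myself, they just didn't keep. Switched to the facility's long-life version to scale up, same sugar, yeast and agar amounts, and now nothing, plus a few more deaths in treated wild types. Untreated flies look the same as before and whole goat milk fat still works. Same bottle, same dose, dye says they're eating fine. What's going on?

It's probably the preservatives. "Long-life" usually means Tegosept (methylparaben), propionic acid or both, sometimes with phosphoric acid, sorbate or benzoate. Ask the facility exactly what goes in and how much. Unchanged untreated flies and extra deaths in treated wild types suggest an additive that's tolerated alone but combines badly with tricaprylin.

Tricaprylin releases octanoate, which needs CoA to be burned. Propionate can tie up CoA and carnitine, while parabens can impair respiration, so either could turn a useful fuel into a mild burden. Octanoate is also antimicrobial, so the combination might be hitting their gut microbes. Goat milk fat supplies far less octanoate and plenty of other fatty acids, so it could escape the interaction or rescue by another route. I'm more confident of the culprit than the mechanism.

Cook one batch of your old recipe and split it into no preservative, each facility additive alone, and all of them together, with actual facility food alongside. Use their concentrations (typically 0.1 to 0.3% Tegosept and 0.3 to 0.5% propionic acid), add them below 60 °C, and match the ethanol. Run each with and without tricaprylin in Pink1 and wild type, about four vials apiece, keeping goat milk fat as the positive control. If that's too much, start with none versus all. Whichever addition kills the rescue is the one to drop or reduce.

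If your food rescues even with all the additives, look at how the oil gets into theirs. Remelting or stirring it into a large, cooling batch can leave oily patches, which the dye wouldn't reveal, so blend it into small molten portions just before pouring. If even your original recipe fails, try a fresh bottle and check the stock.

For scaling up, ask the facility to draw off your share before the preservatives go in. Keep it sealed at 4 °C, use it within about a week, and flip adults every two days.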